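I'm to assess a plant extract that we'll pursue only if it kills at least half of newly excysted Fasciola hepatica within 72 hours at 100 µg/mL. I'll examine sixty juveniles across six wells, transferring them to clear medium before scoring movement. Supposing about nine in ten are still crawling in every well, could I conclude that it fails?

Most people would worry that a dark extract obscures the flukes, but I'll be viewing them in clear medium.

I am using an outward sign to judge a deeper outcome, which can exaggerate success, much as full-length nerve branches disguise synaptic decay in ageing mutant flies. Motionless flukes can live for days, even far above a drug's motility IC50, so counting them as dead inflates killing.

To mislead me, though, that uncertainty would have to straddle our threshold. Crawling flukes are alive. Even if every still one were dead, killing would be only about a tenth, and any paralysed survivors would lower it further.

I could reject the extract on movement alone. I'd report the number crawling out of sixty, and that it misses our criterion at this dose and time.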